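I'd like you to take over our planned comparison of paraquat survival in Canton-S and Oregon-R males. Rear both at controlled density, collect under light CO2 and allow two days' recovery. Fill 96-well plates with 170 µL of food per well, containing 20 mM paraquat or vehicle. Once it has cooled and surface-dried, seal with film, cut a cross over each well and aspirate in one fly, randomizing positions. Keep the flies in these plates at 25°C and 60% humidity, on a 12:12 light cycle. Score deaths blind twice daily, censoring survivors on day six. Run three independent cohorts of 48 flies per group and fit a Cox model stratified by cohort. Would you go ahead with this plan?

Six days in a small well makes me think first about air and space. A standard well holds roughly 350 µL, leaving about half above the food, enough for one male to stand, turn and feed. He uses roughly a few microliters of oxygen an hour, which diffusion through the cut film should readily replace.

Drying could concentrate the paraquat or open gaps that trap flies. However, 170 µL makes a plug roughly five millimeters deep, mostly covered and held at 60% humidity. I would expect modest shrinkage over six days, with both strains equally exposed and edge effects spread by randomization. Cooling and surface-drying reduce the opposite risk of flies sticking in wet food, and the vehicle groups would reveal deaths caused by the housing.

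I also wonder whether the food needs replacing. One male eats only a few microliters a day at most, there will be no larvae to churn it, and paraquat is stable enough in ordinary food over this period. Transfers would add escapes and injuries for little benefit. Two days should also be ample recovery from light CO2.

Paraquat can suppress feeding, possibly by different amounts in the two strains. That would matter for a claim about cellular resistance to oxidative stress, but the stated comparison is survival on paraquat food, of which intake is a part. A dose of 20 mM should plausibly produce substantial mortality within six days, and twice-daily scoring should resolve it. Censoring handles the survivors, while stratification allows for differences among cohorts. Few vehicle deaths could make a strain-by-treatment term unstable, but that would not undermine the comparison between exposed strains.

I would go ahead as planned. None of these risks looks large enough to justify a change, and I am fairly confident that the design will give a fair comparison of survival in these two stocks.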